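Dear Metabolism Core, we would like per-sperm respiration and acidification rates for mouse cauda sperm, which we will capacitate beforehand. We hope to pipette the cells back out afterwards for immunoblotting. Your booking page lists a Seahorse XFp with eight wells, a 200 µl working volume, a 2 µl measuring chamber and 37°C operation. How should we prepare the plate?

Dear colleagues, easy recovery favours a suspension, which means that most of your sample will sit outside the region we read. A sensor cannot register activity beyond the liquid it traps, so both signal and cell number must refer to that liquid. Ours traps 1% of your sperm. An ordinary load would read poorly, and whole-well normalization would shrink your rates a hundredfold.

You can still skip the adhesive. Bring enough for about 8 × 10⁶ sperm per well, roughly two mice for six wells. We will pellet them briefly and resuspend them in 200 µl of modified Tyrode's, with NaCl replacing HEPES and bicarbonate. Dense as this is, oxygen recovers during the mixing and waiting between readings, and basal rates last about 50 minutes.

Before collecting cells for your blot, mix each well and count a 10 µl sample. Multiply sperm per µl by two, and divide that well's rates by the result.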